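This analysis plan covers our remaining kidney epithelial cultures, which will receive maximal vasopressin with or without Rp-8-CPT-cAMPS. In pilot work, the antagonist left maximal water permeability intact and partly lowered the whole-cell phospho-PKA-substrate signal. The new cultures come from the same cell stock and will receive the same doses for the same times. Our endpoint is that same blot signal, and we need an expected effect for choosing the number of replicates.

Such data arise when water transport needs only part of the PKA activity that a blot sums. That difference would mislead us if we predicted phosphorylation from permeability. Here, the pilot measured our actual endpoint under identical conditions, so we can use it directly.

We will estimate inhibition from the pilot blots as 1 − (increase above basal with antagonist)/(increase above basal with vehicle). That estimate and its between-culture variability will enter a standard paired sample-size calculation, with allowance for pilot uncertainty. No additional concentration curves are needed.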